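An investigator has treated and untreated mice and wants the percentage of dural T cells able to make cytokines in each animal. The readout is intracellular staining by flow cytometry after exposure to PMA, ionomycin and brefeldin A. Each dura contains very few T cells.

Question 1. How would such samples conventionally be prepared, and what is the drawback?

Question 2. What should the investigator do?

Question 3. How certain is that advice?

Answer 1. Most people would digest the tissue and stimulate the suspension. In dura, this reportedly lowers viability substantially, leaving noisier and possibly biased percentages.

Answer 2. Reverse the order. Incubate the intact dura with the three reagents for 4 hours at 37°C, then digest with collagenase D and DNase I for 30 minutes, filter and stain.

Answer 3. It comes from a single laboratory's unquantified observation and applies only to dura. Check it by comparing viability, live T cell counts and cytokine signal under both orders.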